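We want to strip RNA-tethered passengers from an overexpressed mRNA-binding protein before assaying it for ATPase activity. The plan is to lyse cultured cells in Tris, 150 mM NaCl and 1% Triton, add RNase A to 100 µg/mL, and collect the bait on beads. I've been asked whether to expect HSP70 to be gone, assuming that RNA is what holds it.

The dose is generous, but the thing to be cut lies within an assembly whose openness I don't know. Plenty of reagent outside a barrier does little for a target inside it. Nematode larvae can stay blank in antibody stains if their cuticle is insufficiently digested, and, for reasons nobody knows, a treatment that opens one strain leaves another sealed.

The proteins crowded around our mRNA could be a cuticle of sorts. HSP70 would then stay, and we might credit its ATPase activity to the bait, or decide that it never depended on RNA.

So I can't promise removal. Some particles hold on to HSP70 through this digestion at 150 mM NaCl, probably because they're compact, and let some go when digested at 450–600 mM. Whether our bait behaves that way needs a pilot. I'll digest at 150, 450 and 600 mM, with a mock digestion beside each, and blot for HSP70 and bait. If the RNA is shielded, I expect the pair to match at 150 mM and diverge at higher salt. I'll choose the condition that removes most HSP70, and check what remains before we assay.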